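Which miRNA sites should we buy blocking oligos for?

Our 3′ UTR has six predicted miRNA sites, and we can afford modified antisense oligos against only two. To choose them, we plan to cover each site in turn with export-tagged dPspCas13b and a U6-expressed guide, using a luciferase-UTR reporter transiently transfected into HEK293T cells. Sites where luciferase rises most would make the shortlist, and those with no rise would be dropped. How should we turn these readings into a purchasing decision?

Change the guide cassette before collecting the readings. Your shortlist assumes that a small rise means an unimportant site, but it can also mean that the site was poorly covered. Inactive Cas13b shields miRNA sites less well with U6 guides than with guides from a modified U1 cassette, so you could drop a site worth buying an oligo for. Showing that the spacer works with active Cas13b would not protect you, since cleavage does not guarantee blocking.

For CasRx, U6 guides are mostly confined to the nucleus, whereas U1 guides are capped and reach the cytosol. Cas13b likely suffers the same separation, though U1 could simply be delivering more intact guide. The switch helps in either case.

Build each guide like this:

1. Begin with roughly 400 bp of the human U1 promoter.
2. Set the first transcribed nucleotide to adenosine.
3. Swap the snRNA body for a 30-nucleotide spacer spanning the site, plus the direct repeat. Remove stem-loop 4 and the Sm site along with the rest, as the Sm site signals nuclear re-import.
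4. Finish with the native downstream region and its 3′ box.

Use the export-tagged protein you already have. Transfect equal guide doses in replicate, including a non-targeting U1 guide. Normalise luciferase to a co-transfected control, then divide each site's value by the non-targeting value to get its fold increase. Don't be alarmed if these guides have uneven ends or are scarce without Cas13, as both are normal.

Better blocking is established on reporters. If you later shield the endogenous mRNA, run the same spacer from both promoters at equal doses, in replicate and each with its own non-targeting control, and keep whichever works better.

For this purchase, rank the sites by reproducible fold increase with the U1 guides and order oligos against the top two.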